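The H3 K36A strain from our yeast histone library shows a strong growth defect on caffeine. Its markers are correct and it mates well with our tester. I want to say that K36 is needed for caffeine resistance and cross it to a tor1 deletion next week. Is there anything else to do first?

Your first instinct may be another caffeine plate, but that retests the same stock with any hidden changes. Library strains can become diploid yet mate normally, and even strong phenotypes can vanish or worsen after rebuilding.

Before crossing, check DNA content by flow cytometry against haploid and diploid controls, because a triploid's dead spores can mimic synthetic lethality. Then integrate K36A into a fresh haploid as its only H3, building a wild type identically. Test several independent isolates with and without caffeine. Blame K36A only if sensitivity recurs and segregates with it.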